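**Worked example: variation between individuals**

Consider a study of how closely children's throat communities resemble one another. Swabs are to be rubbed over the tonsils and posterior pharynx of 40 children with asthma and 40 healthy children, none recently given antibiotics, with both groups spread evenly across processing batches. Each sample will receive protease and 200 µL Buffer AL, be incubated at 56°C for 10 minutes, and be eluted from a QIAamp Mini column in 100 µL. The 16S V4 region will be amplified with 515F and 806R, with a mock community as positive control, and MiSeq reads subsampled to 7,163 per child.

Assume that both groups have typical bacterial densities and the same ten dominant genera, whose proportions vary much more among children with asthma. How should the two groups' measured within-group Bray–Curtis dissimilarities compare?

At equal sequencing depth, Bray–Curtis dissimilarity is half the sum of the absolute differences between two samples' taxon proportions. Two children can therefore carry exactly the same genera and still be quite dissimilar. For illustration, if one has 40% Streptococcus and 10% Prevotella, and another has the reverse with everything else equal, their dissimilarity is 0.30. Wider variation in proportions produces larger pairwise values.

The extraction deserves a moment's thought, because protease and Buffer AL without bead beating or lysozyme tend to recover DNA less efficiently from Gram-positive organisms such as Streptococcus and Rothia. This will shift the measured proportions and the exact dissimilarities. To erase the contrast, however, the extra variation would have to lie almost entirely among genera that were barely recovered, or one genus would have to swamp every profile. Here the variation is large and involves the dominant genera, which in throats include readily lysed Prevotella, Veillonella, Neisseria and Haemophilus. Both groups undergo the same extraction, so the ordering should survive.

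Random measurement error is also small. With 7,163 reads, a genus at 10% has a sampling standard error of about 0.35 percentage points, and two samples of an identical ten-genus community would differ by only roughly 0.02 from read sampling. Typical throat densities should supply enough template to keep reagent contaminants minor, and balanced batches prevent processing differences from accumulating in one group.

Each group yields 780 pairwise values, but these come from only 40 children, so the formal comparison should use each child's distance to the group centroid in a permutation test of dispersion.

The children with asthma should show clearly higher within-group Bray–Curtis dissimilarities, appearing as a broader cloud on an ordination while the healthy children cluster more tightly.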